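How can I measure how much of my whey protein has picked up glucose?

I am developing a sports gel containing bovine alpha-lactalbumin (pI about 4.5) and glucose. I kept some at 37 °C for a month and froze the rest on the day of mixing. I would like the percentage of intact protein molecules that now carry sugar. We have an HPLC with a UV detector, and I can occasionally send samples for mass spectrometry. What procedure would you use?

Use boronate affinity chromatography, but load with less salt than most recipes specify. The customary 250 mM ammonium acetate, and any added magnesium chloride, can make an acidic protein stick without carrying sugar, so your percentage comes out too high. At 100 mM, the column can still capture most glycated molecules.

1. Purify protein from both gels by size exclusion to remove glucose and other UV-absorbing ingredients.
2. Make the loading buffer from 100 mM ammonium acetate (7.71 g/L), brought to pH 8.6 with sodium hydroxide. Add no other salts.
3. Make the eluent by including 400 mM sorbitol (72.9 g/L) in that buffer. A weaker eluent can leave protein behind and give a low answer.
4. Run a 7.5 × 75 mm TSKgel Boronate-5PW column at 0.8 mL/min and 40 °C. Allow 6 minutes for loading, 10 for elution and 5 for cleaning with 100 mM acetic acid, then re-equilibrate.
5. Inject both samples repeatedly at several ammonium acetate concentrations. This step matters most. Keep the concentration at which the frozen sample binds least and replicates still agree, which they may stop doing below 100 mM.
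6. Check that extra sorbitol does not enlarge the bound peak.
7. Subtract a blank from each 280 nm trace and calculate 100 × bound area / (bound area + flow-through area). Quote this as apparent percent glycation, next to the frozen sample's value.
8. Send both fractions for intact mass spectrometry. Each glucose adds 162 Da. Consider more salt only if plenty of glycated protein flows through. Look for unglycated protein in the bound fraction too, because warming can create variants that bind, and subtracting the control will not correct for them.

These settings rest on one fungal enzyme and one column type, so rely on steps 5, 6 and 8 to establish whether they suit whey protein.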